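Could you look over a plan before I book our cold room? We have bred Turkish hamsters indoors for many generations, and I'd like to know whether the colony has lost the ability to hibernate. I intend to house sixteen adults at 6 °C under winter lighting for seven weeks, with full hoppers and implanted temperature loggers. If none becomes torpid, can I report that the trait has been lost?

No, because seven uneventful weeks could just mean a slow start. Syrian hamsters need about three months of cold and short days alone. Yet almost all begin in about a month when three weeks at 5 °C, with 8 hours of light daily, are followed by 10 g of food for one day, 5 g for the next and 3 g daily thereafter, under the same conditions. Food shortage is the probable trigger, though that isn't established. This timing comes from one outbred Syrian stock at 115–135 g, so treat a similar delay as a risk to check in your species.

You are asking about capacity, which permits underfeeding. Agree on warming and refeeding criteria first, since failed arousal can kill. Then pilot the whole schedule, with your veterinarian reviewing the rations, beside randomly assigned, weight-matched animals eating the same food freely. Log core temperature every 90 minutes for four weeks from the first ration, scoring entry and repeated spontaneous rewarming separately.

Cycling in either group shows that the ability survives. If neither group starts, restore full feeding and extend observation well beyond three months.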